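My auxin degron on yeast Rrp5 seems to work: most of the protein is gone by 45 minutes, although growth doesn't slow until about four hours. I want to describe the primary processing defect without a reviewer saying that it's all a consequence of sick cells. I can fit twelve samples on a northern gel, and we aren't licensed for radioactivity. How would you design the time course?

Concentrate on the first 90 minutes, since yeast pre-rRNAs turn over within minutes and a defect that tracks Rrp5 loss, hours before growth slows, is hard to blame on sickness.

Use eight lanes for the degron at 0, 15, 30, 45, 60, 90, 120 and 240 minutes, the last showing secondary effects. Give two to the degron with solvent alone at 60 and 240 minutes, and two to the untagged TIR1 parent at 0 and 60 minutes of auxin. Comparing the zero lanes reveals any leakiness. Keep cultures below OD600 0.6 by diluting with matching prewarmed medium, snap-freeze pellets, and take a western sample and OD each time. Run three biological replicates on separate gels.

Load about 5 µg RNA on a 1.2% denaturing agarose gel, transfer to charged nylon, and use digoxigenin-labelled oligos, or near-infrared ones if you have the scanner. Probe A2 to A3 first for the scarcer 35S, 23S and 27SA2, then D to A2 for 20S and ITS2 for total 27S, with SCR1 for loading. Expect 35S to rise as 20S and 27SA2 fall, and plot precursor ratios alongside Rrp5 level and growth.

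Save RNA for fluorescent primer extension, because Rrp5 is also needed for A3 cleavage and this gel won't distinguish the short and long 27SB forms. If reviewers want kinetics, a 4-thiouracil pulse at 45 minutes replaces radioactive labelling.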